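What else must happen before an activity becomes visible?

When mice receive ring-labelled nicotinic acid, the resulting NAD+ coenzyme is labelled only if the ring stays aboard. With the normal route blocked, NAD+ can rise unlabelled, probably through ring exchange, and label counting misses the increase.

When a nuclease is judged by killing fission yeast, the break must be fatal. Cells cut near an expendable chromosome tip can acquire a new end and live, concealing efficient cutting. In each case, the event occurs without its expected sign.

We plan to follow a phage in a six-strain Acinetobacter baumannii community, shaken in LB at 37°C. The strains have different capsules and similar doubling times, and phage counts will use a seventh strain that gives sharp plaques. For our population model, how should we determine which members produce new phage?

Scoring production by visible damage would add a condition, just as ring retention and lethality do. A. baumannii can support replication in broth despite an untouched lawn or clearing without plaques, though nobody has established why. Growth curves can look normal too. Either screen could make the model credit all phage production to too few members, so measure offspring directly.

1. Spot dilutions on each member. Discrete plaques establish a host.
2. Dilute each remaining strain 1:100 into 6 ml LB with 10^4 PFU/ml phage, in triplicate.
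3. Run a known host, phage alone and bacteria alone alongside.
4. Shake for three days, transferring 1:100 daily.
5. Filter samples before each transfer and at the end, and titre on the seventh strain.
6. Count a member as a producer if titres remain well above carryover and controls are clean.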